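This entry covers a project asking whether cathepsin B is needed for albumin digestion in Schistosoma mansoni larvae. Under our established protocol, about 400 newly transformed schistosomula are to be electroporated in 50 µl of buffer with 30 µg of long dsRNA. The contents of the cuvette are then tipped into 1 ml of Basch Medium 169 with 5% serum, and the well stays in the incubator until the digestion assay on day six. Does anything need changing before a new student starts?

Electroporation gives trouble when the larvae are then rinsed or moved into medium without dsRNA. Gut transcripts such as this one barely fall under that treatment, whereas six days of soaking removes over three quarters of them. Here, however, everything in the cuvette goes into the well. That puts 30 µg into just over 1 ml, so the worms receive a full soaking dose for the whole culture period.

1. Set up one group with cathepsin B dsRNA and another with the same amount of irrelevant dsRNA. Pulse both, so that any effect of handling is shared and cannot be mistaken for loss of the protease.

2. Electroporate at the established settings. The project asks what the enzyme does, and the answer is the same whichever step gets the dsRNA in.

3. Transfer all the liquid along with the worms, without rinsing. This is the step that matters most, because strong silencing depends on the dsRNA carried into the medium.

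4. Leave the cultures for six days. If a well needs fresh medium, include dsRNA at 30 µg/ml so that exposure continues. There is no need to raise the dose, and going beyond 90 µg/ml damages the larvae without deepening the knockdown.

5. On day six, take worms from both groups for qPCR, normalise cathepsin B to a stable reference gene, and express it relative to the control. Do this for at least two batches. Delivery results vary from one lab to another, so we confirm silencing ourselves before interpreting a phenotype.

6. Run the digestion assay on matched wells. In the write-up, describe the treatment as electroporation followed by six days in dsRNA, since success with this procedure does not show that the pulse was responsible.

The student should go ahead with the established protocol unchanged.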